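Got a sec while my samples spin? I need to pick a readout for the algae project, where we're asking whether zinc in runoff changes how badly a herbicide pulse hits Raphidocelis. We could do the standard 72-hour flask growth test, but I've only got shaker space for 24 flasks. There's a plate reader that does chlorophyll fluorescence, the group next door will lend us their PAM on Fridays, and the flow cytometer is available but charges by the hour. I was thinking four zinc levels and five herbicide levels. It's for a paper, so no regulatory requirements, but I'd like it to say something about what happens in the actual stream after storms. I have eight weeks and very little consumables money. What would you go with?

I'd use 96-well plates, with growth rate from daily chlorophyll fluorescence as the main readout. Your twenty combinations in triplicate need 60 flasks, but fit in one plate's inner 60 wells. Count zero among the levels for both chemicals, randomize positions and fill the edges with water.

Start with 200 µL at about 10,000 cells per mL, at 22 to 24°C under continuous light of 60 to 100 µmol/m²/s, and resuspend before reading. Check that the reader detects that density and that controls grow at least sixteenfold in 72 hours.

To mimic a storm, expose for about 24 hours, or whatever your stream data suggest, then follow recovery for 72. Do the pulse in small tubes, spin and wash twice, including controls, and plate into clean medium. Bracket the measured stream concentrations, match its pH and hardness, and minimize EDTA during exposure, because it binds zinc and can hide the effect.

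The main trap is that photosystem II herbicides such as diuron and atrazine raise fluorescence per cell, so the signal can misrepresent growth. Check it against hemocytometer counts in the pilot. If they disagree, fix endpoint samples and count them in one cytometer booking per run. End your pulses on Fridays so the PAM can measure inhibition and the first hours of recovery. It would be the better main readout if you mostly cared about brief effects on photosynthesis.

Spend two weeks finding ranges, four on at least three independent runs, and the last two confirming the key result in flasks. Control, zinc, herbicide and both, in triplicate in medium and in filtered stream water, uses exactly your 24 spaces. Analyze the mixtures against an independent action prediction, so you can say whether zinc changes herbicide sensitivity or simply adds its own toxicity.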